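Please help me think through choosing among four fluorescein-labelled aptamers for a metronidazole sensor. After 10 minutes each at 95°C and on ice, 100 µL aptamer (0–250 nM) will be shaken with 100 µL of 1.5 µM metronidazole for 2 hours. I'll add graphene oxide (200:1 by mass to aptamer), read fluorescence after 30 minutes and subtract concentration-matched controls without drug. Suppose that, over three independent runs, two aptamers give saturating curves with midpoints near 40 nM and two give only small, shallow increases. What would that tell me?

The graphene oxide ratio is the detail to look at, because the assay depends on unbound strands being adsorbed and quenched while drug-bound strands stay fluorescent. With too little, free aptamer would also glow. At 200:1, though, the DNA is only 0.5% of the graphene oxide's mass, which is a generous excess of surface, and the ratio is maintained throughout the titration. Any strands that escape capture regardless of drug also appear in your concentration-matched controls and are subtracted. Incomplete capture could add background, but it would not create a reproducible increase that depends on metronidazole.

The two strong curves therefore show that metronidazole keeps substantially more of those aptamers off the surface, as expected if they bind it. The two shallow responders either bind weakly or remain adsorbed even with drug present. Either way, they are poorer candidates in this format, and agreement across three independent runs makes that division convincing.

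Describe the 40 nM value as an assay midpoint, without treating it as a dissociation constant. After mixing, the drug is at 750 nM, well above even your highest aptamer concentration, so simple binding would give a signal roughly proportional to aptamer. The plateau must involve something else, such as increasing competition and light absorption as the graphene oxide concentration rises. That leaves the comparison under matched conditions useful, while an affinity figure would need a drug titration at fixed aptamer concentration.

Take the two strongly responding aptamers forward. Their similar midpoints do not separate them, so favour the one with the larger, more reproducible signal over its drug-free control, and use that drug titration to establish the sensor's working range.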